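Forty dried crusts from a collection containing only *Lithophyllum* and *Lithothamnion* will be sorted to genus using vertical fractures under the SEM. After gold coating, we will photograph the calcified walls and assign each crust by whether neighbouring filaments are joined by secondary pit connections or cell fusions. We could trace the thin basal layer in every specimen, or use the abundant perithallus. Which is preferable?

Charging is the familiar difficulty with dry carbonate, but the gold coat addresses it.

Classifying a whole plant from its handiest tissue gives me more pause, because a local appearance can be mistaken for a taxonomic trait. *Lithophyllum* perithallus can show granular primary crystallites where the hypothallus shows rhomboidal plates. Labs disagree on this, so in a project scoring crystallite shape you should use the hypothallus and check the contrast yourselves.

Your assignments, though, depend on connections between cells. The crystallites may well look ragged, but that cannot turn a pit connection into a fusion, and their shape never enters your decision. Searching out the basal layer for clearer plates would therefore buy nothing. Use the perithallus, where there are plenty of adjoining filaments to inspect, and accept the assignments however granular the walls appear.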